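Profiling the bacteria in aquarium water is meant to reveal disturbance by antibiotics. Soon after low doses stop, however, the water can resemble that of untreated tanks, possibly because it keeps being replaced, although bacteria on the fish remain altered. One disturbance can leave traces with very different lifetimes.

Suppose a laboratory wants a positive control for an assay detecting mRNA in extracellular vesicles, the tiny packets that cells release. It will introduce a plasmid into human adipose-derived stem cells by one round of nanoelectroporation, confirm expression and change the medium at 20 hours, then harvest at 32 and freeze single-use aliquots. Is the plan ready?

It relies on a persistent sign of treatment to vouch for another that may already have faded. The cells, like the fish, still show the effect, while the liquid around them may not. The resulting control could be so weak that a sound assay appears faulty.

The schedule needs revising. Vesicle mRNA from these cells tops out near 8 hours, no later than cellular mRNA and before particle release does at about 12. It then falls fast despite continued expression and secretion. Pilot consecutive 4-hour collections from the moment of poration, measuring transcript copies and particles in each. Freeze the pool that captures most copies with the least dilution, starting with hours 0–16 as the candidate.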